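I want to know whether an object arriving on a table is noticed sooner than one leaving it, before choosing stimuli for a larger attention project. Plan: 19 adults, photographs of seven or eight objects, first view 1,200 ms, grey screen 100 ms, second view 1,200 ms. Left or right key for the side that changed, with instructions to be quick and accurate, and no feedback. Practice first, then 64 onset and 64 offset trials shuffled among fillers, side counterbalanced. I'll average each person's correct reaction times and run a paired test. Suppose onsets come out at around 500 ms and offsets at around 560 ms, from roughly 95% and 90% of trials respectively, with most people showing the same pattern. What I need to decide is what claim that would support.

A 60 ms advantage could mislead if people were trading accuracy for speed, but onsets are both faster and more accurate, so that does not explain it. Dropping errors removes slightly more offset trials, probably the harder ones, which would if anything shrink the gap. Shuffling spreads practice and fatigue across both conditions, and counterbalancing covers side preferences. With most of the 19 participants agreeing, the paired test will probably be significant, and I'll report the difference with its confidence interval alongside accuracy.

The supported claim is that, in these photographs viewed across a brief blank, adults locate an appearing object about 60 ms sooner, and more accurately, than a disappearing one.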